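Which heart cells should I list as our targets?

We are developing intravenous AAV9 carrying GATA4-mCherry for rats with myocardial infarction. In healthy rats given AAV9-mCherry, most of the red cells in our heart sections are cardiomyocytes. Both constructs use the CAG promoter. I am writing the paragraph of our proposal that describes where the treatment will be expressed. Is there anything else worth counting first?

Most people would count more mCherry sections and write "cardiomyocytes." However, that only describes a reporter in healthy hearts. Infarction changes vascular access, and an active cargo may change which cells sustain expression, even under the same capsid and promoter.

Inject GATA4-mCherry into infarcted rats using your treatment regimen, with infarcted and healthy mCherry-only comparators. Co-stain for the cargo and myocyte, endothelial and fibroblast markers around days 3 and 7 and at your endpoint. List those targets. The warning comes from limited brain work, so this checks whether hearts shift too.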